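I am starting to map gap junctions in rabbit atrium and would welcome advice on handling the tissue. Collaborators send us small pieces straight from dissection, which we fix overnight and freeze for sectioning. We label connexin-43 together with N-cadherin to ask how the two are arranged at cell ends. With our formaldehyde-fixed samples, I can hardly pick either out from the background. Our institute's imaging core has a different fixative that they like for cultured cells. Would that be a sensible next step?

Read its ingredients first. If it is glyoxal with acetic acid and ethanol, it may perform little better than what you have, and you could wrongly give up on glyoxal. In mouse myocardium the acid can cancel the benefit, especially for N-cadherin. That finding has a narrow basis and may not transfer to rabbit, so divide one delivery five ways.

Make your leading candidate plain 3% glyoxal, using 1.5 mL of 40% stock in 18.5 mL of PBS. Prepare a second 3% solution containing 0.8% acetic acid and a third containing 20% ethanol. Measure each pH, and immerse thin pieces overnight at 4°C. Fix the remaining two pieces in 4% paraformaldehyde, one for 15 minutes and one overnight.

Cryoprotect, section, stain and image all five identically. Take line profiles through cell ends and divide each peak by the neighboring trough. Good preparations should show connexin-43 next to N-cadherin without complete overlap, and no widened spaces between fibers. Keep the plain solution unless another clearly does better on repeat deliveries.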